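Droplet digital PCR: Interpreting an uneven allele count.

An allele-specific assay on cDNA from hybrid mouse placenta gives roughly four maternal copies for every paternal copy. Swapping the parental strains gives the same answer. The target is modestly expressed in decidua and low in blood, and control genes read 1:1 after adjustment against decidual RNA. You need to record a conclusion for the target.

Recording "imprinted" would credit trophoblast with molecules that may be the mother's. A thin rim of her cells stays attached to invasive trophoblast, and its specialized transcripts are diluted in a whole-decidua reference. Controls can therefore balance while the target stays undercorrected. A biallelic target reads 4:1 if that rim supplies 60% of its transcripts.

Check the boundary by RNA in situ hybridization, then repeat the assay on cultured trophoblast free of maternal cells. Until then, record that the tissue is maternally biased and that fetal allele use is unknown.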